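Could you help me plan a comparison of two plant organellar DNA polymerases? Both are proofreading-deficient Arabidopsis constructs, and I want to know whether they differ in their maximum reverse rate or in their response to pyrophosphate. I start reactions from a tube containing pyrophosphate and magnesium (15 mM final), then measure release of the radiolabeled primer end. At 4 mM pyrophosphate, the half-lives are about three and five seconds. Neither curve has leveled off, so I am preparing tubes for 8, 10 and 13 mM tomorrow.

Your magnesium and pyrophosphate (PPi) share a tube before the reaction begins. Above roughly 5 mM they will precipitate there, which could give both enzymes a false plateau. Precipitation takes about 30 seconds, however, and your reactions can outrun it.

Move the PPi into magnesium-free enzyme–DNA, after verifying that neither protein binds it without metal. Initiate with Mg²⁺ plus 20 µM of the unlabeled terminal dNTP, which prevents label reincorporation and further shortening. Sample within 20 seconds, and aim for about twice each enzyme's Kd,app, retesting the conditions if that exceeds total Mg²⁺.

Fit single exponentials, then compare the apparent constants from k = kmax[PPi]/(Kd,app + [PPi]). Leave the rates unadjusted for calculated metal occupancy. If nucleotide release is much slower than chemistry, they can remain hyperbolic even at 13 mM, and adjustment could introduce a severalfold error.

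Support for this comes only from T7 polymerase, so measure when your buffer turns turbid. Suspect precipitate if late points stall, and repeat with extra Mg²⁺ if early rates drop at high PPi.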